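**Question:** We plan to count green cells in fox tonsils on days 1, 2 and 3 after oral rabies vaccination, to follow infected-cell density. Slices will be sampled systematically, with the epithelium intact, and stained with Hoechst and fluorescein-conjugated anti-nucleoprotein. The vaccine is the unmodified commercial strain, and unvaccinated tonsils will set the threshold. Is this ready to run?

**Best answer:** Green autofluorescence is the obvious concern, but your unvaccinated tissue accounts for that.

You are letting one signal represent infection at several ages. That misleads when the signal comes from a stand-in that disappears while cells still hold antigen. With GFP-expressing vaccine, some nucleoprotein-rich cells in fox tonsil lack fluorescence from day 2, probably because GFP is lost faster, so counting green cells exaggerates clearance.

That requires a separate reporter, however, and your strain has none. Your green comes from antibody bound to nucleoprotein, the very marker that should define infection. Go ahead and count nucleated cells with cytoplasmic signal above threshold, then divide by the whole volume surveyed.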